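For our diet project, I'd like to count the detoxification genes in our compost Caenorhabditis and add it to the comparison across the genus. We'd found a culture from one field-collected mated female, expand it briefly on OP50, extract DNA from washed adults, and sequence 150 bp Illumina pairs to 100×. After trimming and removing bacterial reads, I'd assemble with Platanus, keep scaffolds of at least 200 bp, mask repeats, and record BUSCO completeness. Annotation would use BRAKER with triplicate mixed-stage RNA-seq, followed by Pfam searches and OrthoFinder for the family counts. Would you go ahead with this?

Your founder being a mated female is the detail that gives me pause. Counting genes from a short-read assembly works well in selfing Caenorhabditis, where the two copies of each chromosome are nearly identical. Yours is presumably an outcrosser, and those can be extraordinarily diverse. A briefly expanded culture will carry up to four haplotypes from a single mating, and more if she mated repeatedly.

Platanus is designed to merge heterozygous sequence, but several highly divergent haplotypes may exceed what it can collapse. Alleles left on separate scaffolds would survive your 200 bp cutoff, be annotated by BRAKER and appear in OrthoFinder as recent duplications. Fragmented genes could also be counted twice. The result could look just like a dietary expansion of P450s, GSTs or UGTs. I consider that a substantial risk, although its size depends on your population. BUSCO completeness would not reveal it, and even low BUSCO duplication would only partly reassure me, since conserved genes merge more readily than these variable families.

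Bacterial contamination is less troubling, given washing, read filtering and the recognizable structure of nematode genes. Weak expression on OP50 should not erase many genes either, because BRAKER can predict them without transcript support. Inbreeding might seem the obvious remedy, but it takes months, often kills lines and can leave large regions heterozygous.

I would keep the culture and sequencing plan but change how you count. Map the genomic reads back, counting each read once, and estimate each family's size by summing depth across its defining domain, relative to domain length and the full depth of well-collapsed single-copy genes. Separated alleles and fragments will then add up to about one copy, while true duplicates add up to two. Use those estimates in the genus comparison, and claim an expansion only where they support it.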